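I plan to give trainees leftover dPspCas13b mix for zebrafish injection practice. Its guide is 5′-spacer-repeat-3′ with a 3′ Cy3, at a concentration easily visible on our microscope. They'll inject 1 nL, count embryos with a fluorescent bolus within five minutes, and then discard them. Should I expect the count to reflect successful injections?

Best answer. People will mention RNA degradation, but five minutes is too short for the dye to disappear.

This does resemble cases where an attachment disables its carrier, as when a bulky fusion probably weakens a Toxoplasma kinase and masks its role in gliding. Cy3 on a guide's repeat can likewise abolish RNA labelling, probably by hampering folding or recognition, which is why imaging guides carry it on the spacer end.

That only misleads you if the readout needs a working guide. Yours needs dye inside an embryo, and Cy3 shines whether or not the protein binds. So yes, expect successful injections to fluoresce. Use the mix as it is, inject your 1 nL, and count.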